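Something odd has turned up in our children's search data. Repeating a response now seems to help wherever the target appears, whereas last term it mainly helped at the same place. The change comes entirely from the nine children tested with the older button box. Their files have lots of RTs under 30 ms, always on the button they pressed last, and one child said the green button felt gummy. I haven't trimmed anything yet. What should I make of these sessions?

The old box almost certainly has a sticking button. Nobody responds to a display in under 30 ms, so the previous press is probably still registering when the next trial starts. When the answer repeats, that scores as an extremely fast correct response, wherever the target is. When it switches, it scores as an error and drops out of your RT means. That would produce exactly your pattern.

To confirm it, count the fast responses by button and session, then watch the box's raw output while pressing and releasing each button. A lingering signal means sticking, while several rapid presses mean contact bounce. Either way, replace the switch or retire the box.

Keep the raw files, and remove RTs below about 200 ms for all children, along with the following trial, whose response history is unreliable. If only green is faulty, also try dropping every trial after a green press. I'd expect last term's pattern to return. Still, I'd make the analysis without these nine the primary one and report the cleaned version alongside it, since a gummy button can distort ordinary-looking RTs too. Describe it as an equipment fault, and retest or replace them if you need the numbers.

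Before testing again, make the program wait until all buttons have been released for about 100 ms, and check any other studies that used that box.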